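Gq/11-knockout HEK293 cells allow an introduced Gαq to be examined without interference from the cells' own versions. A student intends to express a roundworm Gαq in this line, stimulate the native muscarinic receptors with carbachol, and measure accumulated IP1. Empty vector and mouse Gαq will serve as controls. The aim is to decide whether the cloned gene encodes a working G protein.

**1. If only the mouse protein responded, would the worm protein be nonfunctional?**

That would not follow. Mouse Gαq manages with the cells' own folding machinery and M3 receptors, whereas a functional nematode Gαq can fall entirely below detection. The positive control vouches only for the assay.

**2. Would failure with added RIC-8A, and again with added M3, rule out those remedies?**

No, because two individually ineffective additions can be jointly necessary. If folding and coupling each hold the signal down, as is suspected but not proven, fixing one leaves the other limiting. The student should deliver Gαq, RIC-8A and M3 plasmids together from the beginning.

**3. What would justify a conclusion?**

The evidence is sparse and labs disagree, so the student should verify the requirement. Test Gαq with both helpers, either helper and no helper, repeating each without Gαq. Calculate stimulated minus unstimulated IP1 at carbachol doses up to 100 µM. A dose-related increase over the corresponding control in three independent transfections supports function. Uniformly flat curves call for expression and localization checks.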